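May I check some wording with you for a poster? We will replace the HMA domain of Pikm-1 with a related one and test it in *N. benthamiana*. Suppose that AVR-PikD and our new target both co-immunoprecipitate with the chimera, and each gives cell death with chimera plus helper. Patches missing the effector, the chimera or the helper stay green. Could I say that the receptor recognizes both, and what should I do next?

Yes, that would be recognition of both. A lingering band misleads when the original effector associates with a swapped receptor without activating it, as AVR-PikD does with the Pikm-1/OsHIPP43 chimera. In your scenario, AVR-PikD also triggers cell death that requires the chimera and helper, and the green patches exclude autoactivity and killing by the effector alone. Whichever part of the receptor accounts for the band, the old response is retained. Put the leaf photographs beside the blot, describe recognition of both effectors in this assay, and move on to resistance tests.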